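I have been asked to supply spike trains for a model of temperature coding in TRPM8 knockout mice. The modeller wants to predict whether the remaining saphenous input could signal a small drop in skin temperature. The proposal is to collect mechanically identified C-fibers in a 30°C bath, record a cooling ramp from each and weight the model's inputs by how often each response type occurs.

The prediction depends on which fibers I hand over. A mechanical survey of this nerve can omit mechanosensitive units that activate near 32°C, some 8°C warmer than ordinary responders, with about threefold more spikes. Without them, the model would understate the signal for mild cooling. Perhaps a cool bath leaves them already adapted, though they could also just be uncommon.

I therefore need a 33–35°C bath and two searches of every filament, one by probing and one with ice hovering above the corium. I will ring the briskly firing spots, confirm single units and record 60-second ramps to about 7°C. Along with count, peak rate and threshold, I will export the fraction of spikes in seconds 16–60, expecting about a quarter for the adapting class and over half for ordinary units.

Strong, adapting units will get counterbalanced starts from 34°C and 30°C. Losing the response at 30°C would rule out weights sampled there.

I will send ice-found trains as a separate set, derive frequencies only from probing and ask the modeller to delay fitting until this check is done.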